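Someone probing a transporter would naturally assume that plenty of a "membrane-permeant" reagent modifies every copy. My reading says otherwise. Too little may cross to an inward-facing site, so inhibition looks partial until detergent opens the cells.

Retina mappers face something similar. Residual eye jelly keeps the cells beneath it faint, probably lowering peak counts while uncovered regions look fine. In both, the reachable portion is mistaken for the whole.

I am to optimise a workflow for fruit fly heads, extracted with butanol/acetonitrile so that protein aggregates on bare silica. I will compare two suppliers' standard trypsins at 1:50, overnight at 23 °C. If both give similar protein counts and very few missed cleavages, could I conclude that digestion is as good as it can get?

Both enzymes would face the same dense deposit, and a shared obstacle produces agreement too. Trypsin would be my probe or stain, and the aggregate my membrane or jelly. If it limits access, which is only a conjecture, I would accept a falsely low ceiling.

For cultured-cell protein on silica, hot rapid digestion finds around a quarter more proteins, although overnight digestion wins on missed cleavages. Fly heads may differ, so I will add a third arm: heat-stable trypsin at 1:25 in rapid buffer, shaken at 60 °C for an hour. With four replicates at equal input, I will let identifications and coverage decide.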